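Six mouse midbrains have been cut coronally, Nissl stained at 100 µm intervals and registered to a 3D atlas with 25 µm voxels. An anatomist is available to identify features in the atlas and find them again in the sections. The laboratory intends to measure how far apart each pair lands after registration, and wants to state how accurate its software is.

Consider how each distance arises. An atlas landmark a has a true position s on the nearest section, but the anatomist marks h. With G the true section-to-atlas mapping and T the estimate,

T(h) − a = [G(h) − a] + [T(h) − G(h)].

The length of the left side is target registration error (TRE). The first bracket is her mistake, and the second is the software's. Hers can be several times larger, leaving TRE mostly a measure of her marking. Repeats reveal only scatter, since a consistently wrong choice cancels between attempts.

Separating the brackets requires G, which real tissue does not supply. We must therefore construct a stack where it is known.

1. Have her define about 20 well-spread atlas landmarks.
2. Reslice the atlas at a typical oblique angle every 100 µm, dropping partial end slices.
3. Randomly rotate and shift each slice, starting with limits of 2.5° and 10 pixels and adjusting to the tissue. Add warps from real registrations, change the contrast and save every transform.
4. Verify that |G(s) − a| is within half the spacing, here 50 µm.
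5. Register with unchanged settings, including the angle and plane search.
6. Have her mark the unregistered simulation and several real brains, choosing sections herself, blind to transforms and results.

Now calculate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined TRE |T(h) − a| in 3D, multiplying voxel distances by 25 µm. Report all three distributions beside each brain's TRE, labelled as combined error.

Real TRE near annotator error probably means the evaluation has reached her limit. Much larger TRE calls for inspecting overlays for misregistration or ambiguous anatomy. Do not subtract the two, because the errors add as vectors and the conditions differ. Finally, simulated algorithm error is optimistic, since the stack has the atlas's anatomy, no tears and warps the software can represent.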